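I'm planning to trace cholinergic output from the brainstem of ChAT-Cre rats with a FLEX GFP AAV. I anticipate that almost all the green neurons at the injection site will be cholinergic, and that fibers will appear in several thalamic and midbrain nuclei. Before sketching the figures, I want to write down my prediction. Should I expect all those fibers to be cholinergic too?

I can't assume that from the cell bodies. Cre-dependent vectors, including FLEX, can label unintended cells. In SERT-Cre mice given raphe lox-stop-lox vectors, a small minority of labeled axons lack serotonergic staining, probably partly through leak. For my rats, that is a risk to check, with no percentage I can borrow.

I'll co-stain each target for GFP and the vesicular acetylcholine transporter, follow both through successive confocal planes, and check neighboring cholinergic fibers at that depth. I'll list GFP-only axons as unconfirmed and call only confirmed projections cholinergic.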